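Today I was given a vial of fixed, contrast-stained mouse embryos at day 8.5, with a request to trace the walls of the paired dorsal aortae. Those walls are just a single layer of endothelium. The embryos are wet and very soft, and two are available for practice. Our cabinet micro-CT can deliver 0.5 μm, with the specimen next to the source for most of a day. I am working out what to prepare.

Above all, I need to put reflective Mylar around the sample straw. It will reflect radiant heat that could otherwise make the endothelium fade, blur or cave in, and it barely attenuates the beam. My habit is to wait for stability and fix drift afterwards, but the heat keeps coming once the wait ends, and shifting projections will not reopen a vessel.

I will let each embryo set in barely melted cocoa butter inside a 4 mm straw, add a few tight-fitting layers of film, and tape them out of view. Then I will test a full revolution, let everything settle, and look for movement between same-angle images several minutes apart. Any creep means more film or more distance.

I need not plan around fat crystals, because the butter should reconstruct as an even grey. Thresholding comes first, with histology to confirm the walls. True vessel diameters would require confocal imaging before staining.

The case for Mylar is still thin, so one practice embryo gets scanned both ways, covered first in case heating does lasting harm.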